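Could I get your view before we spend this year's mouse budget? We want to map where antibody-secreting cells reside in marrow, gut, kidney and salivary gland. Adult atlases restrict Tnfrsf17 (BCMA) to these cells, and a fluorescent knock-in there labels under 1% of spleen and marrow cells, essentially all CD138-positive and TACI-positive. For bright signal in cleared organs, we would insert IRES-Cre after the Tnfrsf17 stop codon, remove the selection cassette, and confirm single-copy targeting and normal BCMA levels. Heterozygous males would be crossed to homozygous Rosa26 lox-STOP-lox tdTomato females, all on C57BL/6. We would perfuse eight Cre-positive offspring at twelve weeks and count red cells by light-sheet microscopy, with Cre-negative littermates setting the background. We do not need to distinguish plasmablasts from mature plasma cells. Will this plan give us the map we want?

Your targeting checks cover the usual worries about the allele. Disturbing BCMA could alter plasma cell biology, but you keep the coding sequence, remove the cassette and confirm normal levels. Autofluorescence in gut and kidney is real, though tdTomato is bright and your littermates will show how much to discount. Perfusion should remove most circulating cells.

But does red in this mouse mean what fluorescence meant in the existing knock-in? That reporter shows cells expressing Tnfrsf17 now or recently. Cre cuts the stop cassette out permanently, after which tdTomato stays on in that cell and all its descendants, whatever happens to BCMA. A plasmablast passing the label to its daughters suits you fine. A brief pulse of expression in an early embryonic cell or an epithelial progenitor would be recorded just as brightly, and your evidence cannot exclude one. The atlases are adult, and the knock-in figures describe only current expression in spleen and marrow.

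If such a pulse occurs, you could find red kidney tubules, salivary ducts, blood lineages or most of the animal at twelve weeks. Antibody-secreting cells are so scarce in healthy kidney that even slight labelling of other cells could outnumber them. Whole red tubules would be obvious, but scattered stromal cells or macrophages could pass into your counts as a plausible niche. Cre-negative littermates would stay dark and give no warning, because they lack the allele responsible.

I don't know that the locus fires during development, and it may not. But the whole map depends on that untested assumption, so I wouldn't spend the year's budget on this design. Put IRES-CreERT2 at the same site and give tamoxifen in adulthood, about a week before perfusion. You keep the brightness and leave out the developmental history, at the price of incomplete labelling. Before imaging the full cohort, check that Cre-positive mice without tamoxifen are essentially dark, and stain sections of all four organs from an induced mouse to confirm that the red cells contain abundant cytoplasmic immunoglobulin.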